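A yeast two-hybrid test is meant to report binding between two proteins as growth. When a kinase promotes that binding by adding phosphate, disabling its catalysis should stop growth. Yet growth can persist, probably because the kinase also holds the partners together physically.

Some drugs destroy a protein by recruiting two cellular enzymes. A variant unable to recruit one should reveal that enzyme's share, but it can work just as well, probably because more accumulates in cells and acts through the other. Both controls leave a second way to succeed.

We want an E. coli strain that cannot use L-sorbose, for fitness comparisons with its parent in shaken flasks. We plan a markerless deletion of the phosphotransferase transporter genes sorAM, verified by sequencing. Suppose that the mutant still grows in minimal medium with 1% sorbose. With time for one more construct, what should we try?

Here too, one component is removed and only the end result is watched, so any substitute will hide the loss. SorAM corresponds to the catalysis or the unrecruited enzyme. The substitute is probably another phosphotransferase system, since their specificities overlap. Competing this mutant would undervalue sorbose use. Because the substitute is unidentified, deleting a second transporter would be a guess.

Instead, delete sorE in frame. It encodes sorbose-1-phosphate reductase, and its loss abolishes the growth that survives deletion of sorAM. Confirm this over 72 hours, beside parent and no-carbon controls.

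Then measure sugar sensitivity separately. Divide the area under the mutant's growth curve in broth with sorbose by the area without. A ratio reliably below one indicates inhibition. In that case, seek a lower concentration that benefits the parent and spares the mutant.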